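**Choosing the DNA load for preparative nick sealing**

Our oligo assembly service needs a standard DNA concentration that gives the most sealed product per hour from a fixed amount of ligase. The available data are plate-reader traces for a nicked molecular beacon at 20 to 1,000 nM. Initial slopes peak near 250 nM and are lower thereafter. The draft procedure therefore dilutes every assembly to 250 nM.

1. Inspect the traces for lags before adopting that limit. Beacons can respond late above roughly 300 nM, mimicking inhibition, although this threshold is tentative.
2. Predict throughput from v = Vmax[S]/(Km + [S]), fitted to lag-free wells around 10–225 nM, because delayed signals understate capacity.
3. Test higher loads independently, since the prediction extrapolates. Run early-stopped reactions with labelled, quencher-free DNA on a urea gel and calculate fraction ligated × concentration.
4. Dilute to avoid inhibition only if that amount falls too. Otherwise, dilution may sacrifice output.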